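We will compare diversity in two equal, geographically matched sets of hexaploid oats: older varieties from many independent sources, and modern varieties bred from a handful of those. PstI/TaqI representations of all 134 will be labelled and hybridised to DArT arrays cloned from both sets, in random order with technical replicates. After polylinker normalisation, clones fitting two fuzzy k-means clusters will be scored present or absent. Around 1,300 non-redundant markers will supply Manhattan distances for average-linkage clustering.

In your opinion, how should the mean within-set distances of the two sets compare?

The comparison rests on ancestry. Varieties from many independent sources carry many different haplotypes, whereas descendants of a handful of them can carry only a subset, further narrowed by selection. Crossing reshuffles those haplotypes, but two modern varieties will still often share a chromosome segment by descent. With presence or absence scores, Manhattan distance simply counts the markers at which two varieties differ, so that sharing shortens it.

Hexaploidy raises the question of whether a clone might detect fragments from more than one subgenome. Some probably will. A copy present in every variety can mask variation at another locus, usually leaving the clone unscored, while two variable copies can make different genotypes look alike. This loses some information and may shift close neighbours in the tree. To reverse the comparison, however, it would have to hide far more variation in the older set, across a large share of 1,300 markers. Both sets have the same subgenomes and are scored with the same clones, and segments shared by descent will match however many loci a clone detects. Duplication should therefore leave the direction intact.

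Cloning from both sets, matching geography and randomising hybridisations make this a fair comparison. The size of the gap will depend on how many founders contributed, how evenly, and how different they were.

The modern varieties should have a clearly lower mean within-set distance than the older ones.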